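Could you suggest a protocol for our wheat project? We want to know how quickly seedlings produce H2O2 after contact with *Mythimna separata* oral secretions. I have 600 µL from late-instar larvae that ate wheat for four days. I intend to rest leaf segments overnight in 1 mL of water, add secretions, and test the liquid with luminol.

Dialyze most of that stock before treating any wheat. Secretions from the related *M. loreyi* dim luminol even when diluted 500-fold, so responding rice leaves can appear inactive. Further dilution sacrifices elicitor, and heat is unlikely to help.

1. Save a little crude material and spin the debris out of the remainder.
2. Note the volume, then dialyze overnight in 3.5 kDa tubing against several large changes of cold water.
3. Recover the contents and dose at 1:100. For your 1 mL assay, use 10 µL multiplied by recovered volume divided by starting volume.
4. Sample treated segments and water controls beforehand and after one, three and five hours. Convert to H2O2 with standards and subtract each starting value.

The approach rests on one insect tested on rice, so verify it for yours. Without leaves, spike water and both working-strength preparations with 2 µM H2O2, and read against unspiked partners after five minutes. If the dialyzed sample gains much less light than water, dialyze longer. Your timing will describe the high-molecular-weight fraction, since small elicitors can escape.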